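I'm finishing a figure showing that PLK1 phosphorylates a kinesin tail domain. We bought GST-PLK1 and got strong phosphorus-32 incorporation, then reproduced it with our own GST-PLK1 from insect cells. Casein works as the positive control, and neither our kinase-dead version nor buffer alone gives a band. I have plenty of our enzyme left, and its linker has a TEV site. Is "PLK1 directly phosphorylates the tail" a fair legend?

Labelling by a GST fusion reports the specificity of that preparation, which can be broader than that of the kinase. Both your enzymes share the tag, so their agreement cannot settle this. Casein could be labelled normally, and the dead mutant would be blank, even if the whole tail signal required GST.

For now, write "The GST-PLK1 preparation phosphorylated the tail; tag independence is untested."

Then treat half your stock with TEV, clear out GST and protease, and carry the other half through a mock digest. Inspect both by Coomassie staining. Add a FLAG- or His-tagged PLK1, and titrate all three against tail and casein with matched molarities, times and exposures. Using the linear points, compare background-subtracted tail-to-casein ratios.

If the ratio holds across forms, keep your legend, adding "in vitro" and the relative efficiency. If casein labelling survives cleavage and tail labelling becomes undetectable, describe the activity as dependent on the tagged preparation. Should neither survive, suspect damage during processing and repeat the digest.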